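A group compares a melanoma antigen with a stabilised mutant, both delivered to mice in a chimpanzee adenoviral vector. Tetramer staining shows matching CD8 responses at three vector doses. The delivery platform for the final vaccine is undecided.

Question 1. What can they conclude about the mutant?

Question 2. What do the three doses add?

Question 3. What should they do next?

Answer 1. Declaring it no better could discard a useful antigen. The tie applies only to this potent vector in mice.

Answer 2. They add limited reassurance. Dilution transduces fewer cells, but each may still make enough antigen to mask a poorer design. This explanation remains unproven.

Answer 3. They should compare both antigens as low-dose mRNA, adding human dendritic cells if the mutation should act there. They should keep the mutant if it wins reproducibly and is no worse in the final platform, and drop it if confidence intervals exclude a worthwhile gain.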